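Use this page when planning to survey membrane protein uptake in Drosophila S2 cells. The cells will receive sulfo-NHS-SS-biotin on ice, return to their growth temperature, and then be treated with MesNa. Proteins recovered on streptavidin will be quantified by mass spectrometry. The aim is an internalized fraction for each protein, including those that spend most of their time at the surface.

Include a never-warmed, stripped sample in every run and subtract it. Otherwise, surface tags that MesNa misses are scored as endocytosis.

1. Measure that sample as a fraction of cold, unstripped cells, after removing unlabeled background. Other labs' values disagree and cannot substitute for ours.
2. Subtract it from the warmed fraction and compare the two. When the residual equals uptake, about half the signal is false.
3. If it matters for slow proteins, incubate stripped, quenched, intact cells at 0–4 °C for 30 minutes with 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA. This covers exposed biotin.
4. Wash extensively, because carried-over streptavidin would occupy internal tags. Lyse without reductant to keep those tags attached.
5. Confirm lower background with unchanged net uptake, because masking is known to work in HeLa cells and needs checking in fly cells.
6. Subtract the identically handled control's peptide areas before forming ratios, since backgrounds can differ by protein and the mask's survival through capture is uncertain.

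Report fractions only for proteins that stand clear of their own background.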